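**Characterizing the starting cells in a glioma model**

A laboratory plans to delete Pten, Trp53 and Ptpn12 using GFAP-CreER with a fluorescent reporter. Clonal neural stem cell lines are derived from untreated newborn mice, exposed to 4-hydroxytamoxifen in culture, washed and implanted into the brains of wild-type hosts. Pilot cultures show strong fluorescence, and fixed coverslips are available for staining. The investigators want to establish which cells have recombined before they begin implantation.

Stain for the expected neural markers, such as SOX2, nestin and GFAP, score reporter overlap against vehicle controls, and confirm deletion by PCR. A search of CD31-positive vessels becomes necessary when this driver is induced throughout a mouse. There it can reach rare skin endothelial cells, enough to cause angiosarcoma with this gene combination even though Pten/Trp53 loss alone leaves them quiet. Here induction occurs in cloned neural cells, and the hosts carry neither Cre nor floxed alleles. Their endothelium cannot recombine, so the ordinary panel is sufficient.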